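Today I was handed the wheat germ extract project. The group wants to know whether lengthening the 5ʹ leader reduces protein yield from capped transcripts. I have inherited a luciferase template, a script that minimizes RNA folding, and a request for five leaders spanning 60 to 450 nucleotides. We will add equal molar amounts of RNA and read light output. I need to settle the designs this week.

I should control motif content and fix both ends before running the script. Simply shortening its best sequence would be risky, since avoiding pairs skews composition and any favored motif multiplies with length. In yeast, short cytosine-rich motifs repress initiation and can pass for a length penalty. I don't know whether they do so in wheat extract, but excluding them is cheap.

I'll keep the first 45 nucleotides and the start context constant and expand the middle. I'll disallow upstream start codons and adjacent cytosines throughout, remembering that the latter is an untested shortcut. The script must also reward diverse short subsequences and calculate pairing across each whole transcript. Then I'll chart motif counts, composition and adenine-rich tracts against length.

One length gets a second, independent design, and one control gets a stable hairpin far from the cap. I'll check that the RNAs survive incubation equally well.

The roughly twofold cost expected in yeast over a similar span may not apply here. If my curve plunges, flattens or rebounds, I'll swap the suspect segment for another of equal length and see whether the feature persists.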